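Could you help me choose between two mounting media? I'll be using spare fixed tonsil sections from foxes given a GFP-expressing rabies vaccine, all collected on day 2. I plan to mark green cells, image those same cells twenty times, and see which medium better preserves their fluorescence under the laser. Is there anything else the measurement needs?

Most people would simply follow the brightness of each green cell, and that is right for your question.

Relying on GFP becomes a concern when it stands in for the number of infected cells. Day 2 fox tonsil contains some cells with viral nucleoprotein and no detectable green, in a proportion that images alone haven't pinned down. An infection count would call for nucleoprotein staining. You are measuring how quickly existing fluorescence fades, so a cell that starts without any has no place in your calculation.

Assign neighbouring sections from each block to the two media, and let each medium set as directed. Choose unsaturated green cells with as little preliminary illumination as possible. Keep laser power, gain, scan speed and frame interval the same throughout. Subtract local background, then divide each cell's intensity in every frame by its first-frame intensity. Average within each section and compare the paired sections, checking starting brightness as well.

Work in the GFP channel alone, and choose the medium that keeps a usable signal longest.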